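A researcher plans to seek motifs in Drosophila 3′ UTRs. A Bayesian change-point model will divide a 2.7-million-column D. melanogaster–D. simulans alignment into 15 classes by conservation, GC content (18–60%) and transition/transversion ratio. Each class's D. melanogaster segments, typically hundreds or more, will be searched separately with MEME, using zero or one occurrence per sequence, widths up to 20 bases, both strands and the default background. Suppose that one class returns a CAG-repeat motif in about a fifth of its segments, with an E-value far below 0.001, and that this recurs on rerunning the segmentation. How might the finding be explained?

Let's first see what chance can supply. Dividing 2.7 million columns among 15 classes gives us roughly 180,000 bases per class, or 360,000 positions on both strands.

We might suspect that sorting by GC content manufactures simple motifs. At the extreme of 60% GC, CAG has a probability of about 0.3 × 0.2 × 0.3, or 0.018. Four consecutive copies then occur at about one position in ten million, giving roughly 0.04 occurrences per class. A fifth of 500 segments would be 100 occurrences. Allowing mismatches raises the chance count, but MEME accounts for that, and its default background uses the submitted sequences' own base frequencies. Composition alone is therefore a poor explanation.

Next we ask what the significance means. That background does not model replication slippage, which readily generates triplet tracts, so real repeats can earn tiny E-values without having a regulatory role. A few long tracts cannot explain the result, however, because each segment contributes at most one site.

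We should read this as a real concentration of CAG/CTG repeats in that class, most likely slippage-generated microsatellites of the kind common in Drosophila, grouped by their shared composition and divergence. Recurrence shows that the grouping is stable, while function remains a separate question. Because both strands were searched, we should check whether the transcripts carry CAG or CUG. Checking for overlap with coding exons of other isoforms or genes would also identify any tracts that encode polyglutamine.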